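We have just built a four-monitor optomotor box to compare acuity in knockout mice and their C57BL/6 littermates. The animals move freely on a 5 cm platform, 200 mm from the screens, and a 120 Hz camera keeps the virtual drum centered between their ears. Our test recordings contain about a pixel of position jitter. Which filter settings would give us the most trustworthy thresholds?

Most people would reach for a One Euro filter, tuned to remove jitter with minimal lag. Unfortunately, it smooths least when the mouse moves suddenly. The drum then lurches, stripes expand on one side, and the mouse may react as it would to a looming object. That reaction produces another lurch. A dead zone also lets these big jumps through.

You want much slower following than your jitter requires. At 120 Hz, start with center = mean of the last 80 head positions, preloading the buffer with the first good detection. Rotation and the head angles you analyze should skip this filter.

Next, put live mice in the box and plot head and center together. Wherever shifts and jerks keep triggering each other, the window needs to grow. Raise it gradually until they stop, and freeze it for both genotypes. Do this even if 80 looks fine on replay, since that number is only a rule of thumb.

The price is small: trailing by 8 mm at your distance temporarily alters spatial frequency by up to about 4%.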